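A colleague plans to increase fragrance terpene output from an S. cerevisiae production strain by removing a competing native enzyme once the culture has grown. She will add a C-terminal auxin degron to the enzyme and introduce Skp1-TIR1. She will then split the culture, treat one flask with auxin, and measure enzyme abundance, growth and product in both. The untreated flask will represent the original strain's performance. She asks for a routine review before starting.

The main weakness is the reference flask. Even with Skp1-TIR1, tagged native enzymes in production strains give altered phenotypes without auxin. Abundance can be more than a third below normal, although that figure rests on little evidence, and it is unresolved whether the tag or residual leak is responsible. Her untreated flask therefore cannot stand in for the original strain.

The receptor also needs testing. With C-terminally tagged GFP, the fusion depletes more slowly than plain TIR1 but avoids its roughly 30% loss without auxin. That ranking is not established for native enzymes.

She should add the untagged parent, a tagged strain without a receptor, and a tagged strain with plain TIR1. Before induction, she should compare enzyme, growth and product across all four. The gap between the parent and the receptor-free strain is the tag's effect, and further enzyme loss with a receptor is leak. She should then add auxin to all four and follow depletion.

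If the tag alone causes trouble, she should try another tag or terminus first. Otherwise she should use plain TIR1 unless its leak is unacceptable, and then the fusion if it preserves the enzyme and clears it in time for production.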